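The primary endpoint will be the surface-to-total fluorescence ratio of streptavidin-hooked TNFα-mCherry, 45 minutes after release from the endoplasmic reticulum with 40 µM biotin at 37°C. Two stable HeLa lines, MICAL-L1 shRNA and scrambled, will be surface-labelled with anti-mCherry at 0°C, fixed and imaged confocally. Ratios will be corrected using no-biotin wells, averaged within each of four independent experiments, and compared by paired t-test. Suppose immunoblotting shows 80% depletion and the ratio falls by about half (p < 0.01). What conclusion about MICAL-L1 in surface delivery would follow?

Let's start with what could run out. A millilitre of 40 µM biotin holds about 2 × 10¹⁶ molecules, against roughly 10¹² hook sites in a well, so release should be saturating in both lines. TNFα takes roughly 10 to 20 minutes to reach the Golgi and 30 to 60 to reach the surface. At 45 minutes we are sampling active delivery, where a delay should show clearly. Labelling at 0°C stops traffic, while the ratio and no-biotin wells account for expression and leakage.

We might worry about removal, since TNFα can be shed or endocytosed. But our cargo has spent only about 10 to 15 minutes at the surface. Halving the signal would require an additional loss process with a half-life of roughly five minutes, specific to the knockdown. That is possible, but slower arrival is simpler.

Could the hairpin be silencing something else? The blot cannot exclude that, and our four experiments reuse the same lines. However, seed-mediated effects usually lower unintended transcripts by tens of percent, against a fivefold loss of the target. They would have to halve transport, whereas MICAL-L1 is already a Rab-binding membrane trafficking protein. We should favour the on-target explanation, with an shRNA-resistant rescue to confirm it.

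We would conclude that the result supports a requirement for MICAL-L1 in efficient TNFα surface delivery in HeLa cells, with depletion halving the surface ratio at 45 minutes. This endpoint does not identify the affected step or distinguish a delay from a lasting block.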